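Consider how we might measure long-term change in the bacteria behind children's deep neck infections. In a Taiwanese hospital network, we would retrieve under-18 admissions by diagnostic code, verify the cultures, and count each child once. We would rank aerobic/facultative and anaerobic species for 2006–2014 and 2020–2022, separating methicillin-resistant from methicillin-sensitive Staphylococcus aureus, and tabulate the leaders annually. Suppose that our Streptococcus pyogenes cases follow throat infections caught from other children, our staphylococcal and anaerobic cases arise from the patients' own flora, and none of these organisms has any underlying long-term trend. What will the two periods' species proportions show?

A species proportion responds both to that organism's case count and to every other count in the denominator. Without any long-term trend, the periods should match only if the conditions producing infections also match.

Pandemic changes in admission or culturing could alter the sample, but severe deep neck infections generally still reach hospital, so that effect is probably modest. Transmission matters much more. During 2020–2022, Taiwan's masking, distancing, border controls and intermittent school closures sharply reduced respiratory spread. S. pyogenes cases depend on that spread, whereas infections from resident flora should be much less affected.

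As a rough illustration, 100 cases might comprise 25 S. pyogenes, 35 staphylococcal and 40 other infections. An 80% fall in S. pyogenes leaves 80 cases, reducing its share to 6% and raising the staphylococcal share to 44% without one additional staphylococcal infection.

The later period will therefore probably show a smaller S. pyogenes share and larger staphylococcal and anaerobic shares, mimicking long-term replacement. The methicillin-resistant fraction of S. aureus need not change. Annual rankings cannot resolve this across the missing years. Adding 2015–2019 and 2023 onward, and comparing species-specific admission rates per child population, should reveal an abrupt dip followed by recovery.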